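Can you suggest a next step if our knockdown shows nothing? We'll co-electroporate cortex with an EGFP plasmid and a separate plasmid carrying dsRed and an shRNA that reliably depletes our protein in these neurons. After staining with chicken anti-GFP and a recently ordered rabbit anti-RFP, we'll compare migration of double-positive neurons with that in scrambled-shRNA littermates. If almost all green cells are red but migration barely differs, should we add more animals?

Most people would first blame a weak hairpin, but yours already depletes the protein in these neurons.

I would look at how a cell gets into your treated group. Membership depends on a stain for a marker, in cells that are full of a second marker. Whenever a detection reagent confuses the two, untreated individuals are counted as treated, and a real effect is diluted.

If your anti-RFP binds EGFP, neurons that never received the shRNA plasmid will qualify as double-positive. Their normal migration would pull the average toward the control, and you might conclude that the protein is dispensable. More animals would only measure the diluted effect more precisely.

Some rabbit anti-RFP antibodies do recognise EGFP, making EGFP-only cells look double-positive while dsRed-only cells remain red-only. The evidence is thin and from culture, so I can't say that yours will. But near-complete overlap won't establish that your green cells express the dsRed plasmid, because successful co-delivery and this artifact both predict it.

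First image native dsRed in spare sections without anti-RFP, remembering that you may miss dim cells. Also prepare EGFP-only and dsRed-only brains, and fix, stain and image them exactly like the rest. If EGFP-only neurons are red, leave out anti-RFP, and replace it if the signal disappears. Once the controls give a threshold that excludes EGFP-only neurons while detecting dsRed-only ones, reclassify the cells and repeat the migration comparison before adding animals.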